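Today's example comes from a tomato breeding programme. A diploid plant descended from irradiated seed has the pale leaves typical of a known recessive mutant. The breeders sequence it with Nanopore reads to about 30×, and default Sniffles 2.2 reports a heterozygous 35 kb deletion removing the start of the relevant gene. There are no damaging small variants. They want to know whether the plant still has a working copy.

You cannot tell them yet. A correct call on one chromosome does not show that the other is intact. Imagine that it lacks a few hundred kilobases, beginning at the gene's far end. For deletions over 50 kb, Sniffles divides central depth by flanking depth and rejects ratios above roughly 0.66. We expect 0.5, which leaves little room for uneven coverage. The bigger deletion can therefore be the one that disappears.

So draw the depth yourself, over several megabases, using bins that smooth out the noise in normal regions. Divide by the diploid baseline and double the answer to get copies. Next, repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, and believe new deletions only when depth and junction reads agree. If you see a plateau at three or four copies, take it seriously even without a call, because large gains can survive neither filtering nor a second attempt with another aligner.

Phase any two variants before declaring both copies broken. Experience here rests on a few human samples, so try the procedure on a plant with a known deletion.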